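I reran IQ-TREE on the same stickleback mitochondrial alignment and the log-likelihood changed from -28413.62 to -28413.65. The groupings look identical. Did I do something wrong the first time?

No, you did nothing wrong. A difference of 0.03 log-likelihood units is negligible, and with the same groupings the two runs have given you the same answer.

IQ-TREE's search involves random choices, and it picks a new seed each time unless you supply one. It also stops refining branch lengths and model parameters once the improvements become tiny, so runs that take different routes finish at slightly different values. Bootstrap support can shift by a few points for similar reasons.

Keep the first run, since -28413.62 is marginally higher, though either would do. If you want to confirm that the topologies match, run iqtree2 -rf run1.treefile run2.treefile (your executable may be called iqtree or iqtree3). A Robinson-Foulds distance of zero means they are identical. A small nonzero distance would be unsurprising too, because stickleback mitochondrial datasets often contain nearly identical haplotypes whose branching order is arbitrary. That only matters if it affects a well-supported group.

For the final analysis, you can add --runs 10 to keep the best of ten independent searches, and -B 1000 for ultrafast bootstraps, treating 95 or above as good support. I'd only search harder if runs under the same model differed by several log-likelihood units and disagreed on groups you care about.

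To make a run repeatable, set -seed 12345 and -T 1, and use the same version and model. The seed from your first run is recorded near the top of its log file, if that wasn't overwritten. Giving each run its own --prefix keeps those files safe.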